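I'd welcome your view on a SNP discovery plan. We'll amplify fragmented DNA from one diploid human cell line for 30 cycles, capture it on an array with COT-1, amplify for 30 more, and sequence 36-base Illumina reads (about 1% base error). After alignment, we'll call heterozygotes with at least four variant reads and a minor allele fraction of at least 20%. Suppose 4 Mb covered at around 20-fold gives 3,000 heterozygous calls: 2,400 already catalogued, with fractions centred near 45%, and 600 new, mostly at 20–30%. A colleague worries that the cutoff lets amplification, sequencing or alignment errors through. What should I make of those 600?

A true heterozygote starts with equal amounts of two alleles, so its read fraction should scatter around 50%, or slightly lower because capture and alignment favour the reference. Your catalogued calls show this. At 20 reads and a 45% mean, only roughly 13% of true sites should fall at or below 30%. Being absent from a catalogue doesn't change that sampling, so real new SNPs should have much the same distribution.

Independent sequencing errors at 1% would put four matching wrong bases at only roughly ten sites in 4 Mb. However, errors are often correlated. After 60 PCR cycles with a capture bottleneck, four reads may descend from one miscopied molecule. Some sequence contexts give recurrent miscalls, and 36-base reads from related loci can misalign and supply a steady minority allele.

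Your colleague is therefore right: most of the 600 are probably artefacts, given how they crowd against the cutoff. Some will be real heterozygotes or subclonal mutations in the cell line, but I wouldn't report the set as discoveries.

Remove duplicates, require variant reads with different start positions on both strands, and exclude poorly mappable sites and those beside indels. Track how many catalogued calls survive as a measure of sensitivity. Then Sanger sequence a few dozen new calls across the allele fraction range, using locus-specific primers on original genomic DNA, and set your threshold from the confirmation rate.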